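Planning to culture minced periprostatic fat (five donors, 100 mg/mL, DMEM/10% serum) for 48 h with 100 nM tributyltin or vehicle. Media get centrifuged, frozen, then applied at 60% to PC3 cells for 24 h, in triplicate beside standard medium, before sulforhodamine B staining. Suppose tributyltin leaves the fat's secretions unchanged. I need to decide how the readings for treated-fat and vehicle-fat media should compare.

If the secretions are unchanged, I need to ask what else could distinguish the two media, and the obvious candidate is leftover tributyltin. Centrifuging and freezing won't remove it, so with no losses the PC3 cells would see 60 nM. That ceiling is close enough to toxic concentrations to deserve some thought.

But tributyltin is very lipophilic, and it spends 48 hours with minced fat making up about a tenth of the culture. Even a rough fat-to-medium partition ratio of 100 to 1,000, allowing for serum binding, leaves only about 1 to 10% in the medium. After dilution I estimate roughly 1 to 6 nM, much of it protein-bound. To shift total cell protein noticeably within 24 hours, I would expect to need many tens to hundreds of nanomolar. A few nanomolar might engage retinoid X receptors, but is unlikely to move a sulforhodamine B reading that quickly.

I therefore expect treated-fat and vehicle-fat media to give essentially the same readings within each donor. Both may differ from standard medium, because fat adds factors and consumes nutrients, but that applies equally to the pair.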